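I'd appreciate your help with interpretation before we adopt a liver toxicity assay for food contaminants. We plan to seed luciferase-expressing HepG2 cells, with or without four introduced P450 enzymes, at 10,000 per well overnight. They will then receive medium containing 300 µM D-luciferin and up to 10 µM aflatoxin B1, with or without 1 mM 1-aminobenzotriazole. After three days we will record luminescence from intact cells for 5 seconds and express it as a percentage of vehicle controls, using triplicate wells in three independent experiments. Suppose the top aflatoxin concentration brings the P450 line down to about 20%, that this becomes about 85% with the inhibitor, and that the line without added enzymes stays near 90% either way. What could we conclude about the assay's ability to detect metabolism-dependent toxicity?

Your comparison depends on the inhibitor rescuing cells without simply changing their light output. Three days in 1 mM 1-aminobenzotriazole could affect growth or luciferase, but explaining a rise from 20% to 85% would require about a fourfold increase in signal. The line without added enzymes stays near 90% either way, so any general effect is small. The inhibitor might relieve some burden of P450 expression in the engineered line alone, but a fourfold benefit is implausible for cells that otherwise grow adequately. Inhibitor-only wells would measure this directly.

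I also considered whether anything runs out. Assuming 100 µL per well, there are roughly 100 nmol of inhibitor, 30 nmol of luciferin and at most 1 nmol of aflatoxin. Ten thousand cells contain only a few micrograms of protein, with probably well under a picomole of P450. The inhibitor is therefore in vast excess and should keep inactivating newly made enzyme. Inactivation takes roughly minutes to tens of minutes, against 72 hours of exposure, so early activation of aflatoxin should be limited. Luciferin turnover is slow relative to its supply, and background decay is shared with the controls. Serious depletion would also tend to dim the fullest wells most, shrinking the difference you see.

You could conclude that the assay detects P450-dependent toxicity of aflatoxin B1. The signal falls by about 80% with the enzymes and only 10% without them, and inhibition removes nearly all of that gap, as expected from aflatoxin's known bioactivation. The remaining difference between 85% and 90% is too small to interpret. This supports adopting the assay with aflatoxin as a positive control. It does not identify the responsible isoform, distinguish killing from growth arrest, or establish sensitivity to contaminants activated by enzymes that the line lacks.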